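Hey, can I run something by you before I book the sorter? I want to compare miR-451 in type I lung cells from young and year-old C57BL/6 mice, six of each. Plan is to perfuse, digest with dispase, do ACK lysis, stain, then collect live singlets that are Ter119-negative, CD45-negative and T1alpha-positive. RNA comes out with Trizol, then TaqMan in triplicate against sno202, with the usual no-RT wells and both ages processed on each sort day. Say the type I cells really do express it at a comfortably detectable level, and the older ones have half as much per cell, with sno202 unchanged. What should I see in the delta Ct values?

Let's start with where else the signal could come from. Red cells are packed with miR-451, which is transcribed alongside miR-144, and they carry almost no sno202, so contamination would lower our delta Ct. If it matched the young cells' own signal in both groups, we'd be comparing 2 with 1.5, and a one-cycle gap would shrink to about 0.4.

Are we likely to have that much? We remove most blood by perfusion, lyse most remaining red cells, and exclude survivors and erythroblasts with Ter119. Singlet gating and T1alpha selection add further barriers. Lysis does release miR-451, but staining washes and dilution in sheath fluid should leave little of it. Against comfortably detectable epithelial expression, we'd expect the remainder to be minor.

So we take delta Ct as Ct for miR-451 minus Ct for sno202. With efficient amplification, half the template costs us one cycle, while the reference stays put. We should see delta Ct about one cycle higher in the year-old mice, so a young value of 5, for example, would become about 6. That gives an old-minus-young delta delta Ct of about +1 and relative expression of about 0.5. Go ahead and book the sorter.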